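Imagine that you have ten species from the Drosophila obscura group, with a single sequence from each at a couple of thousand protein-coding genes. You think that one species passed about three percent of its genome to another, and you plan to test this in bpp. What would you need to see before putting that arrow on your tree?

You might say a huge Bayes factor from three species. Yet with data like these, an arrow that three species strongly support can be strongly rejected by the whole clade. Which other arrows you model matters too. Nobody knows why.

So change both things. Fit three species, about five, and all ten, and try the bigger sets with and without the other major events. We haven't measured this check against alternatives, and it won't tell you which run is right. When runs conflict, say "unresolved". Draw your arrow only when its support survives them all.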